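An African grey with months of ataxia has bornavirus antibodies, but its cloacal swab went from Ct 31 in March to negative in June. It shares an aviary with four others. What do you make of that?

I would treat this bird as still infected. Avian bornavirus usually persists and is shed intermittently, and Ct 31 is a modest signal, so one negative swab does not show clearance. It is a plausible cause of the ataxia, but unproven, since many healthy parrots are also positive.

1. Repeat RT-PCR on three combined choanal and cloacal swabs taken a week or so apart. Any positive supports continuing infection, while negatives cannot exclude virus in the nervous system.

2. Have an avian vet check ionised calcium, lead and zinc, since hypocalcaemia is common in greys and all three problems are treatable. Radiographs can show proventricular dilatation, metal or signs of atherosclerosis.

3. Test the four companions by serology and the same swab series, repeating in two to three months and again at six, as seroconversion can be slow.

4. Meanwhile, house the grey separately with its own equipment, and tend it last. Give it low perches and a padded floor.

Weigh all five weekly, and watch for regurgitation or undigested seed in droppings. Those signs, weight loss or seizures need prompt attention. No antiviral is proven, but supportive care can help, and a positive test alone is no reason to euthanise a comfortable bird.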